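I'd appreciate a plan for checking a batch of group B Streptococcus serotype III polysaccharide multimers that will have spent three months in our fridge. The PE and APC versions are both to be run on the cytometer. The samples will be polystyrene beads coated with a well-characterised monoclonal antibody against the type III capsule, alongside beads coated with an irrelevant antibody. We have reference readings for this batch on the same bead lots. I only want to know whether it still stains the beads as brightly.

An ordinary bead titration will answer this. These multimers do need special handling on human PBMCs, where many B cells pick up several serotypes, partly through Siglecs such as Siglec-9. That calls for an anti-Siglec-9 block and a gate that excludes extra probe colours. Your tubes, however, contain beads bearing defined antibodies. There are no cell receptors to block and no unknown B cells to classify.

Run your instrument calibration first, so that intensities are comparable with the reference readings. Make the same dilution series of each multimer as you used for the reference, and add it to equal numbers of anti-capsule and irrelevant-antibody beads. Include an unstained tube. Match the original buffer, incubation time, temperature and washes.

Gate on single beads and record median fluorescence at each dilution. Subtract the irrelevant-antibody signal, then overlay the PE and APC curves on their references. If both lie within your usual run-to-run variation and the background is still low, record the batch as passing the bead check.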